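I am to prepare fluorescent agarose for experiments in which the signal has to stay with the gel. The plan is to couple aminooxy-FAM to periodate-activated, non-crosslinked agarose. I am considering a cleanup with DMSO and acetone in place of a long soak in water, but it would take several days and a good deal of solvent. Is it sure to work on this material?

Yes, for this pairing of dye and agarose it works. The product still gels and has no detectable mobile dye. With a different label, I would need to consider its solubility and stability in both solvents.

What would I risk by just soaking? Unbound FAM can remain after weeks in occasionally changed water, so some of my supposedly fixed signal could wander. The reason for that slow removal is unknown. A pale wash wouldn't reassure me either, since a solid that releases dye slowly can still hold plenty.

For each 150 mg, I should budget about three days and over 550 mL of acetone. I'll begin with rinses of about 100 mL water, 150 mL acetone and 5 mL DMSO. Next I'll give the agarose 90 minutes to dissolve in 20 mL DMSO, and add acetone until it precipitates. The solid gets a rinse with about 100 mL acetone and a night in another 200 mL. In the morning I'll rinse with 50 mL water and 100 mL acetone, then leave it to air-dry for two days in the dark. I'm tempted to trim something, but it isn't established which step matters most, so they all stay.

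My experiments depend on this particular batch, so I still want to check it by fluorescence recovery after photobleaching. I'll recast at 1.5%, cover with working medium, and bleach three 10 µm spots about 100 µm above the glass. I'll watch each for 500 seconds and one for up to two hours. A gel spiked with free dye has to recover at the same settings, or I can't claim that I would have seen movement.

Spots that bleach well and stay dark will show immobility, though they won't prove a covalent bond. If they refill, I'll try a second cycle first. I'll order the solvents and release the batch when it passes.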